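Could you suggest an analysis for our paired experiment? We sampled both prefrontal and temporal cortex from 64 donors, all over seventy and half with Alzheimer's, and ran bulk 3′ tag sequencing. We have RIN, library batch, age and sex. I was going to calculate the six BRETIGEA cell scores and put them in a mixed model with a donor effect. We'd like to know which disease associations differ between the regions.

Plan on five scores. In aged cortex, BRETIGEA's oligodendrocyte progenitor (OPC) markers hardly track one another, so the OPC value changes with the genes chosen, even though the output looks as respectable as any other.

Confirm this separately in each region, so that regional differences cannot create apparent agreement. For every type, get the median Pearson correlation over all pairs of its 100 best markers. OPCs will probably sit near 0.1, with the others between roughly 0.4 and 0.8. Treat those as landmarks, since no threshold has been validated.

Follow that with 100 rounds of estimation, each using 50 markers picked randomly from the best 500, or 25 from the best 250 for OPCs. Correlate the rounds, and drop any type whose markers disagree and whose estimates wander. Simply comparing the top 50 with the top 100 would flatter stability because the lists overlap.

If the usual pattern holds, fit normalized expression, without regressing anything out beforehand, to:

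`~ diagnosis * region + batch + RIN + age + sex + neuron + astrocyte + microglia + oligodendrocyte + endothelial + (1 | donor)`

The interaction addresses your question, though it cannot tell you which cells changed their expression.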